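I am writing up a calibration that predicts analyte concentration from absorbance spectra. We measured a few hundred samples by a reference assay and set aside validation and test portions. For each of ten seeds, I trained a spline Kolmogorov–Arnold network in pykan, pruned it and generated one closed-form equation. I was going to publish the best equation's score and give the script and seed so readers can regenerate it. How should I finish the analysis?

Print the actual coefficients, because your seed may never regenerate them. Symbolic conversion can vary from excellent to unusable while the network's score stays fixed. One equation per seed confounds that variation with seed effects.

First, make each run refresh the cached activations with the entire calibration set immediately before conversion, and finish with about 200 steps of joint constant refitting, sparsity penalty off. Failures can still occur.

Most importantly, make about six identical runs for each of three or more seeds, covering your weakest and your publication seed. One stable seed cannot speak for another. Use both shared and new processes, verify that the network repeats, and store each equation as it appears.

Tabulate validation accuracy for network and equation, term count, and fidelity: 1 − Σ(equation − network)²/Σ(network − network mean)². Discard equations under about 0.5 as failures. That boundary has little evidence behind it, and even high fidelity can conceal lost accuracy.

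Select, then test. Accompany the seed and test score with separate within-seed and between-seed medians, ranges and failure counts.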